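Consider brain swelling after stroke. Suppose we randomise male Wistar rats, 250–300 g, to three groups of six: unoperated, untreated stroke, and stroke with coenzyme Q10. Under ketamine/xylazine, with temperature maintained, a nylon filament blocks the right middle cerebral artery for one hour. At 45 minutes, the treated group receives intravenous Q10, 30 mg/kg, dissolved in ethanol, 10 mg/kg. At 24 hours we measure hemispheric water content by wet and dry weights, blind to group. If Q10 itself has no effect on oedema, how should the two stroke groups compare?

Only the treated rats receive ethanol, which can itself alter ischaemic injury, so we should check the dose. At 10 mg/kg, each rat gets about 3 mg. Spread through body water, that gives roughly 0.3 mM, which is cleared within minutes. Effects on stroke injury are associated with doses on the order of a gram per kilogram, about a hundred times more, so this trace should not measurably change swelling at 24 hours.

We therefore expect the two stroke groups to have similar water content, differing only by ordinary variation between animals. In both, the right hemisphere should be wetter than the left and wetter than in unoperated rats.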